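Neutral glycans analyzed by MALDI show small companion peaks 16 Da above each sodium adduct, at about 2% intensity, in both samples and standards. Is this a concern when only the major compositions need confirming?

No, these are almost certainly potassium adducts, which sit 15.97 Da above the sodium adducts. Trace potassium from the matrix, water or glassware is routine, and seeing the same 2% in your standards fits that explanation. Go ahead and assign the major compositions from the sodium peaks.

Just label the companions as potassium adducts so they aren't counted as extra glycans, since replacing a fucose with a hexose adds nearly the same mass (15.99 Da). If you ever want cleaner spectra, about 1 mM NaCl in the matrix solution usually suppresses them.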